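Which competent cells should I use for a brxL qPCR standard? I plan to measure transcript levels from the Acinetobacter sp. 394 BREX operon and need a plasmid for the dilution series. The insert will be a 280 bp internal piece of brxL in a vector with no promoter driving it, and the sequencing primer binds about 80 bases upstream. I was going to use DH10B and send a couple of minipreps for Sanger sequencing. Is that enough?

Yes, that is enough. The choice of cells becomes a concern when you assemble the complete BREX operon, which can come out of DH10B with disabling mutations in nearly all colonies. For that job, you would go straight into a strain that maintains the working system and read the entire plasmid.

Your 280 bases are unexpressed, so there is no active defence system, and a single read covers them, leaving no stretch of operon unseen. Clone in DH10B and make your standards from a miniprep whose Sanger read matches.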